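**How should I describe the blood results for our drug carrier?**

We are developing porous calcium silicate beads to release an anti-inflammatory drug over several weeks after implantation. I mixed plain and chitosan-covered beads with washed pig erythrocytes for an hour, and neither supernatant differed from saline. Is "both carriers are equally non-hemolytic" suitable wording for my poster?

**Accepted answer:** Matching baselines can occur simply because dissolving beads have had little time to affect cells. Overnight, lysis could become extensive and quite unequal. That is poorly documented across materials, so check yours. Incubate equally loaded triplicates for 1 hour and, separately, 24 hours, with saline, water-lysed and bead-only tubes alongside each set. Subtract bead-only background, then calculate percent lysis from same-time absorbances: 100 × (beads − saline)/(water − saline). Display both, comparing carriers on the later result. Until then, write "neither caused detectable hemolysis at one hour."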